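How can something that works fail to beat its negative control?

Pharmacologists pair the enzyme inhibitor IPA-3 with a close chemical relative that spares the enzyme. In some leukaemia cells, this relative is unexpectedly the more lethal of the two, and no one knows why. Measured against it, the inhibitor would seem protective.

In tests of RNA splicing, a short filler sequence chosen as harmless can conceal a signal that represses a splice site. Real repressors then appear to do nothing, and inert sequences appear to stimulate. Both comparisons have a misplaced zero.

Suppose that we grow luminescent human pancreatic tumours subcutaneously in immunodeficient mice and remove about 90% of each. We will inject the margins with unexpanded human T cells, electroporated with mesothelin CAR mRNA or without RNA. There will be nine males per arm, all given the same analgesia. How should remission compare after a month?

Again, the reference is capable of acting, and any action will be charged against the treatment.

| Reference | Its own effect | Misreading |
|---|---|---|
| Chemical relative | Kills cells | Inhibitor protects |
| Filler | Represses a splice site | Candidate is inert |
| Mock T cells | May clear the remnant | CAR is useless or harmful |

Suspect a tie, or even a reversal. After similar surgery for subcutaneous glioblastoma, unexpanded mock cells can eliminate roughly 80–100% of tumours, leaving scarcely any margin for a CAR. The evidence is slight and the mechanism unsettled, so pilot each donor's mock and CAR cells against saline in the pancreatic model.

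Subject to that check, make tumour burden during days 2–8 primary. Image postoperatively and at two-day intervals, compare changes in log signal with same-donor mock cells, and consider a five-day expansion to lessen background clearance.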